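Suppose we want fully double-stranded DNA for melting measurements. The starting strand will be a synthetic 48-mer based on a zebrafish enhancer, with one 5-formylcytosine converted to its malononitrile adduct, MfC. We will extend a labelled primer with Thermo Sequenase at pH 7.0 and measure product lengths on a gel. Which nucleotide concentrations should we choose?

Each band marks where copying ended. Although MfC is known for reading as T, this enzyme inserts either A or G opposite it, and A makes it pause. The short product therefore depends on how often A wins. Since dATP and dGTP compete for that position, favouring dGTP lets more strands finish, whereas extra dATP feeds the pause.

Starting from 75 µM of each nucleotide, halve dATP and double dGTP. Allow for a residual stall band, and copy the enhancer with 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP.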